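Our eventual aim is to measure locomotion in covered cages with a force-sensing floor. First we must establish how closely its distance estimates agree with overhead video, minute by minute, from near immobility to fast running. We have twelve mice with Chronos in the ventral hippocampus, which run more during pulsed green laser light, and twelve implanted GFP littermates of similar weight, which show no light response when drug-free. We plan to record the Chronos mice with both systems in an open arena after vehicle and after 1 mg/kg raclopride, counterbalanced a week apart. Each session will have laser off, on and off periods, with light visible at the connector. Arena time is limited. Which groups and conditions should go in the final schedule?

Your comparison is between two instruments watching the same mouse in the same minute, so the schedule needs to supply a wide range of movement and expose the places where they might disagree.

The floor senses shifts in the centre of pressure. Walking produces those, but so do grooming, rearing, breathing and a tugging patch cord. False distance will matter most when real travel is close to zero, which gives raclopride a useful job. At 1 mg/kg it should supply many nearly motionless minutes. Drugged stillness may be quieter than natural rest, but the vehicle laser-off periods should contribute ordinary pauses and grooming. Raclopride may also blunt the evoked running, which is tolerable because stimulation after vehicle covers the fast end.

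The visible light could act as a cue, and the laser could warm the tissue. GFP littermates would help if you were claiming that hippocampal activation causes running. Here, a mouse that runs for either reason still provides a valid distance to measure twice. Their similar weight means they would add no new range of loads either.

Video, however, follows contrasting pixels, and a flashing connector could pull the tracked position away from the body. That would create false distance in precisely your fastest minutes. It is an optical risk that you can examine without another group of animals. Cord forces worry me less, since a slack tether should transmit little and is present throughout.

I would schedule only the twelve Chronos mice, with vehicle and raclopride counterbalanced and the off, on and off periods intact, for twenty-four sessions. Beforehand, pulse the laser on a stationary dummy and confirm that the tracked point stays put, filtering out green at the camera if it moves. Then analyse the paired differences against speed, treating minutes as repeated measurements within mice. I am confident that leaving out the GFP group costs this validation very little.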